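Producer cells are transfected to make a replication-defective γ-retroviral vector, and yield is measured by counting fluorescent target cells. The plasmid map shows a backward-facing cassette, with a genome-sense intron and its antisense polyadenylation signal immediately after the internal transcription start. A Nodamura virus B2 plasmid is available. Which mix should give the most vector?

The polyadenylation signal stops the opposing transcript almost at birth. Yield reflects packaging capacity, reduced by the response to double-stranded RNA. B2 softens that reduction, but without overlapping transcripts there is little to soften. Only its possible cost remains, so omit B2 by default.

Evidence for that cost is narrow, so check it with at least three preparations paired against empty plasmid. Persistently low yield suggests that an assumption has failed: competing backbone splice sites may be disrupting the genome, or VSV-G, if used, may be carrying spliced progeny into producers and restoring overlap.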